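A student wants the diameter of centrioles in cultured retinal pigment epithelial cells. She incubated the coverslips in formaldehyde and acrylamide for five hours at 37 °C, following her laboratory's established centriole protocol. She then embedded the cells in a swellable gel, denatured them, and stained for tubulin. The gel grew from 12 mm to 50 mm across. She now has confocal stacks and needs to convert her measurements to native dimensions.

Native size is ordinarily found by dividing expanded size by the gel's expansion factor. This assumes that the structure swelled as much as the gel, so the preparation deserves a brief review first.

The assumption fails when cultured cells spend too long in a separate methacrolein anchoring bath. At 0.1% and 37 °C, that reagent works best for about 7–10 minutes, and hours of exposure can hold centrioles to roughly fivefold expansion in an eightfold gel. These coverslips, however, were anchored with formaldehyde and acrylamide, for which several hours is normal. The methacrolein time limit does not transfer to this chemistry, and the student should proceed as usual.

1. Calculate the gel factor by dividing the final width by the cast width. Here, 50 mm divided by 12 mm gives about 4.2. Use the width at the time of imaging, because gels shrink in staining buffer and swell again in water.
2. Select about 20 centrioles seen end-on. Tilted barrels give distorted outlines, which are harder to measure consistently.
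3. Confirm that the tubulin signal is continuous, since gaps make the position of the wall uncertain.
4. Draw an intensity profile through the centre of each ring and record the distance between the two peaks. Measure at the same position along every centriole, because the width varies along the barrel.
5. Divide each distance by the gel factor. A ring measuring 810 nm, for example, would correspond to a little over 190 nm in the cell.
6. Report the mean and spread, together with the marker, the gel factor, and the number of centrioles.

As in any expansion experiment, it is good practice to compare the mean with an independently established diameter for the same marker. Nothing in this preparation calls for a shorter incubation or an additional correction.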